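An infection researcher would naturally expect an injected antibiotic to reach bacteria inside a tube implanted under the skin. But host tissue clogs the bore, probably excluding the drug, and an effective treatment can appear to fail unless the tube is slit beforehand.

Biochemists similarly trust lysozyme to digest the walls of intact bacteria. Sheltered fragments probably survive, carrying contaminating proteins through purification, so digestion is better attempted after the cells are broken. Both expectations confuse supplying an agent with delivering it.

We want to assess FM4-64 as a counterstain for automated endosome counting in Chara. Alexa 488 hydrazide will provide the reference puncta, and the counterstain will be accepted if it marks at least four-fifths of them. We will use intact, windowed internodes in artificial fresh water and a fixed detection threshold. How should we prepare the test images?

This test judges an agent that must first get through a covering, and obstructed agents look less effective than they are. The counterstain is in the antibiotic's position, with the cell wall as the clog. Because the wall probably delays the two dyes unequally, a short warm pulse leaves many reference endosomes without FM4-64, as if they were a separately sorted class. With roughly two-fifths unmarked, we could reject a serviceable stain.

Opening the specimen is no option for live counting, so let both dyes reach the membrane before uptake begins. Prechill for ten minutes and load 2 mM Alexa with 10 µM FM4-64 for 45 minutes on ice. Adding the counterstain only at warming would probably lose the benefit. Wash in ice-cold medium, chase for about 40 minutes at room temperature, and then collect the images.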